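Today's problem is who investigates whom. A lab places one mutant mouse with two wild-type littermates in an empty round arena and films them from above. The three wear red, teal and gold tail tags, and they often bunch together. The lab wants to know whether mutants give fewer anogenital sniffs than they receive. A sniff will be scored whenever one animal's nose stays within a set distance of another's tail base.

Look at what that score requires: a nose and a tail base, each with the right owner, at the moment two bodies meet. Now, you would naturally open multi-animal DeepLabCut. But it builds animals out of detected points and then follows them, and in a bunch it loses points and trades identities. A lost nose erases a sniff. A swap credits the wrong genotype. And piling on labels scarcely helps.

So we tell the software there is just one animal. Set `multianimal=False`, and write the owner into each body part's name: `red_nose`, `teal_nose`, `gold_nose`. Seven landmarks on three mice make 21 parts. Join them only within a mouse. The network must now place all 21 in every frame, and those little tags are enough to tell it who is who.

Label all three mice by their tags, with lots of bunched frames. Train, add around 200 frames, and repeat until held-out accuracy stops climbing.

Then test it, because the evidence is narrow and comes from an older DeepLabCut version. Hand-label new scenes, some crowded and some not. A point counts if its owner and landmark are right and its error is well below your sniffing distance. Divide that count by all the true points, and also by the predicted points. Which do you trust for choosing a model? The first. A tracker could skip every sniff and still shine on the second.

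Remember that a forced guess can also invent a sniff. Count misplaced points, mistaken parts and mistaken owners separately, flag jumps and impossible body lengths, and remove periods when a mouse is out of the arena. If false points cost you more than gaps, multi-animal mode may still be preferable.

Only now apply the distance rule to all six ordered pairs, check some bouts by eye, and compare sniffs given with sniffs received for each mutant.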